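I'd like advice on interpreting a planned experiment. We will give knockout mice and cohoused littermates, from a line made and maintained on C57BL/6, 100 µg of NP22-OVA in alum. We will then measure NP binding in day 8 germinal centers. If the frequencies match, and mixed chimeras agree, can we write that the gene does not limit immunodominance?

Many reviewers would ask about genetic background, but your inbred littermates answer that. I am more concerned about declaring something normal from one overwhelming stimulus, because a saturated response stays put while its controls weaken. Reporter screens for bacterial secretion inhibitors have a comparable blind spot. They miss partial inhibitors, probably because the reporter dims only when most secretion is gone.

Your NP frequency would be that reporter. Such dense haptenation leaves hardly any OVA-specific competitors in either genotype, so you could overlook a real restraint. Chimeras given the same antigen offer no independent reassurance.

Don't write that sentence until you have tested conjugates that let both specificities coexist. Try about 3 NP per OVA, which favors OVA, and about 9, which favors NP, verifying each batch in wild-type mice. Add an OVA tetramer stain and compare the ratio of the two populations per mouse. Losing a gene that limits dominance should push that ratio in opposite directions with the two conjugates.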